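A biofilm microscopist would assume that a blank hybridisation image means no RNA. But I read that extracellular DNA fibres in Pseudomonas biofilms shield their bound RNA, which probes find only after the DNA is partly digested.

Siglec-1, an immune receptor, clings to sugars on its own cell and so partly escapes one antibody. Removing the sugars brightens staining as though more receptor had been made. In each case, something covered passes for something missing.

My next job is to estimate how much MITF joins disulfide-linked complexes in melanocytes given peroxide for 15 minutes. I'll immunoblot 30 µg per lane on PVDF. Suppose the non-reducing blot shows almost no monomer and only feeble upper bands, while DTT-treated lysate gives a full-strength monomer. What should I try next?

I'd be trusting a probe to see its target equally well before and after a chemical change, although altered sites can stop binding. Oxidised monomer would be my shielded RNA, probably hidden by some unidentified modification, and I'd wrongly credit its absence to complexes. DTT resembles the digestion, with one awkward difference: it also converts complexes into monomer, so recovery in the tube proves neither explanation.

Most MITF can sit undetected at monomer size, so I'll try a diagonal gel. After blocking thiols with N-ethylmaleimide before lysis, I'll run a non-reducing lane, cut it out, and give it 500 mM DTT for 15 minutes at 65 °C. Then I'll run it into a second, reducing gel and blot. Original monomer stays on the diagonal, and the share of signal falling below it will be my rough complex fraction.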